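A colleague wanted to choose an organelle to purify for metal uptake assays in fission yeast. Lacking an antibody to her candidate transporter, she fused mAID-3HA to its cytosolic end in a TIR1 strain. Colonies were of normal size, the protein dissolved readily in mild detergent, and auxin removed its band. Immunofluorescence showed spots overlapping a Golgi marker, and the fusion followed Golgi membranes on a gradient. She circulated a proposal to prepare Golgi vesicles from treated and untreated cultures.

The proposal needs a strain tagged with 3HA alone before an organelle is chosen. Both the microscopy and the gradient tracked the degron fusion, so their agreement cannot show where the native transporter lives. Such a fusion may pile up in the Golgi while enough travels onward to support normal colonies. Solubility and auxin sensitivity would not expose this. Whether it is common in yeast is unknown, as the supporting evidence is slight.

She should first make the small-tag strain from the same parent, preserving the insertion site, homology arms, linker, untranslated region and any guide. Its overlap with compartment markers, in both growing and dividing cells, should determine the assignment.

Next she should image the two strains together without auxin, covering the endoplasmic reticulum, Golgi, vacuole and cell surface. After background subtraction, each compartment's share is the signal within its marker mask divided by the whole-cell signal. A shift matters when it exceeds the spread among independent clones. Long exposures may reveal a trace of fusion at the destination. A side-by-side blot, read with tag mass in mind, will show whether the balance of full-length and shorter forms has changed, which would suggest altered processing.

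Should the strains disagree, the 3HA location becomes her working answer. She should test it by tagging elsewhere or by mass spectrometry of fractions from untagged yeast, particularly if 3HA also stains the Golgi or endoplasmic reticulum.

Her existing strain can still serve for depletion, provided that it is normal untreated, loses the protein efficiently and is rescued by a copy lacking the degron. An independent knockdown, such as promoter repression, should give the same defect. Failing that, she should reposition the degron or adopt another system.

Finally, the uptake assays need auxin-treated parental yeast as well as untreated degron yeast, since a healthy-looking strain may already have altered membranes.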